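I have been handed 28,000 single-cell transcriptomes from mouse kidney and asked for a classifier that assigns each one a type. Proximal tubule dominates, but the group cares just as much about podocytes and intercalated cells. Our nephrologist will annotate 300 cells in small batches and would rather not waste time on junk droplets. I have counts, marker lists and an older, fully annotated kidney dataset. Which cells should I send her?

The usual cautious move would be to send cells the model is only moderately unsure about, near the 75th percentile of uncertainty, in case the most confusing ones are doublets. That sounds like a compromise, but on cleaned data I should expect it to train a worse classifier than random picks, while the most uncertain cells should train a better one.

The likely reason, though untested, is that rare types and hard boundaries sit in the uncertain tail. Random picks cover the population and land in the top quartile a quarter of the time. A narrow band loses both the breadth and the tail. So I will handle junk separately.

1. I will remove doublets before selecting anything.
2. I will get about 20 starting labels by cycling through the expected types, taking the remaining cell with the highest mean marker expression for each.
3. I will train a random forest on about 20 principal components.
4. For every unlabeled cell, I will compute entropy, H = −Σ p log₂ p, over its predicted class probabilities.
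5. I will send her the ten highest, let her reject suspicious cells individually, retrain, and repeat until we have 300 labels.
6. I will tally the selected types, since a missing type that resembles a labeled one may never look uncertain.

I trust the ranking more than any estimate of the gaps. On the older dataset I can measure them against random selection at equal budgets, using held-out balanced accuracy over about ten train-test splits. Even a retreat to the 95th percentile would need that test first. If many doublets survive filtering, or the annotations prove unreliable, the ranking itself is no longer established.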